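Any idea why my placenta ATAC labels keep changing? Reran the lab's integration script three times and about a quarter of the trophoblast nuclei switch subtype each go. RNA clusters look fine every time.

Most likely the script has an unseeded random step, and your trophoblast subtypes are so weakly separated in the integration that small changes tip nuclei across a boundary. Trophoblasts differentiate along a continuum and ATAC is sparse, so this can happen while RNA clusters stay stable. Fixing the seeds makes the labels repeatable, but doesn't make them right.

The quickest check is to cross-tabulate your three runs, then plot the switching nuclei on an ATAC-only embedding alongside prediction scores, fragment counts, TSS enrichment and doublet scores. If whole clusters swap names, first look for a hard-coded mapping from cluster numbers to subtypes, since numbering can change between runs.

If good nuclei switch along the boundaries between neighbouring states, they are probably intermediates or your labels are too fine. Merge them to cytotrophoblast, syncytiotrophoblast and extravillous trophoblast, and see whether the problem disappears. If the switchers are mostly shallow or likely doublets, tighten the filtering, and drop the first LSI component if it tracks depth.

If a distinct, good-quality cluster keeps changing identity, suspect the reference or the alignment. Whole-cell placental RNA references capture syncytiotrophoblast poorly, whereas nuclear preparations contain lots of it, so those nuclei may have no proper match. A single-nucleus reference of similar gestational age is the best fix. Also check whether the script randomly downsamples the reference or stops training before convergence.

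For the next attempt, I'd integrate trophoblasts alone with freshly selected variable features, run ten recorded seeds, and keep subtype calls that agree in at least eight. Give the rest a broader or transitional label. Check the result against accessibility near TP63 and TEAD4 for cytotrophoblast, CYP19A1 for syncytiotrophoblast, and HLA-G and MMP2 for extravillous cells, assuming this is human.

If it still wobbles, cluster the ATAC alone and annotate from pooled marker tracks. Hold off on comparing subtype proportions until the result survives different seeds.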